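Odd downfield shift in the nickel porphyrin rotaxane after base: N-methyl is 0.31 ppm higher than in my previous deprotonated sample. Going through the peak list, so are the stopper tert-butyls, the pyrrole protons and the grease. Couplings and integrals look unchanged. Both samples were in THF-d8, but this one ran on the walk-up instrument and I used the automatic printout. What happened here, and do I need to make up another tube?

This is almost certainly a referencing error, and you don't need another tube. Chemistry at the rotaxane wouldn't move everything, including grease, by the same 0.31 ppm. The automation probably picked the wrong reference peak.

- Open the data and check the residual THF signals, which belong at 3.58 and 1.72 ppm. I'd expect yours near 3.89 and 2.03.
- Reset the higher one to 3.58, regenerate the peak list and overlay the spectra.
- If today's solvent peaks are already correct, check the older spectrum's referencing.

With only the printout, subtract 0.31 ppm throughout. Your N-methyl then matches the previous deprotonated sample, so the base has done its job.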